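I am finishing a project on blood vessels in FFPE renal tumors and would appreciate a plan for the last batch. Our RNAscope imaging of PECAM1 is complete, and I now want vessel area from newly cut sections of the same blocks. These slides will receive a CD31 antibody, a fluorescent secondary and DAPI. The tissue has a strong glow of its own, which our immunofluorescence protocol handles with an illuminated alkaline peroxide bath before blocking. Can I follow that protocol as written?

Bleach before applying the antibodies, just as your protocol says. That reduces the glow before the fluorescent secondary is present to be damaged.

Early bleaching causes trouble when RNA probes still have to hybridize to the treated section, most likely because alkali degrades their targets. For RNAscope with Opal, the bath is therefore delayed until after AMP3, just ahead of HRP and dye. Your RNA images are already collected, and these new sections only have to report CD31 protein and nuclei. Losing RNA from them has no bearing on vessel area.

1. Dewax, rehydrate and retrieve the sections according to your protocol.
2. Use a freshly prepared bath for your normal illumination time, then wash it out completely.
3. Block, incubate with anti-CD31, wash and add the secondary.
4. Wash again, apply DAPI and mount.
5. Acquire all images at one exposure and measure CD31-positive area as a fraction of tumor area.

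Include your usual secondary-only slide to help set the threshold, and confirm that obvious vessels stain well.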